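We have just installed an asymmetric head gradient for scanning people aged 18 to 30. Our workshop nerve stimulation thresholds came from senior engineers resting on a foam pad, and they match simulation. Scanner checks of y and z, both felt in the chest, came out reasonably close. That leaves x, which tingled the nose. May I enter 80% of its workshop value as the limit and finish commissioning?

The face-stimulating x threshold can be far lower in the scanner even when y, z, and simulations roughly agree with the bench. It rises especially steeply with age and footward placement, so older engineers on foam may have inflated it beyond your margin.

Measure x directly in 20–30 people aged 18 to 30. Use your RF coil at the deepest working insertion, confirm the glabella's offset on localizers, and set the limit below that median. Roughly 20 mT/m per centimeter is plausible, but that reflects one coil, so check by repeating 2 and 4 cm footward.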